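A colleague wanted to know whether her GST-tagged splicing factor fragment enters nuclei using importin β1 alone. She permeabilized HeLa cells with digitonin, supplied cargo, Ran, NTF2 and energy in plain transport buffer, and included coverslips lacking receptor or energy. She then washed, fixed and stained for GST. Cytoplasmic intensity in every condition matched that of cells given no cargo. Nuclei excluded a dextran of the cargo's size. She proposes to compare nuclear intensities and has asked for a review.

The standard detergent-free mix has one relevant weakness, which is that it does nothing to stop cargo clinging to cytoplasmic remnants. When that happens, signal persists outside the nucleus after washing and makes import look weaker than it is. Such cases call for 0.01% Triton X-100 during transport, with checks on the envelope, or for 1% BSA as a fallback.

Here, however, the cytoplasm is as dark as in cells that never received cargo. There is no appreciable bound protein for a blocker to remove. Adding detergent would bring extra validation work with nothing to gain, so her buffer should stay as it is.

She can go ahead with the analysis. She should outline nuclei using the DNA stain, measure at least 30 cells per condition at identical settings, and subtract the no-cargo nuclear signal. Her dextran control already supports an intact barrier. If the complete reaction gives clearly brighter nuclei than those lacking receptor or energy, she can conclude that importin β1 supports import without an added adaptor.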